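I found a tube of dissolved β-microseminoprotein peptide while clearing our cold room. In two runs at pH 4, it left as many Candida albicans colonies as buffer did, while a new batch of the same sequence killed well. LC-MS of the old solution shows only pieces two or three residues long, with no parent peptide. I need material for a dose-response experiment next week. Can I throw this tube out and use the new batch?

Colony counts match the blank when too little working peptide reaches the cells. With β-microseminoprotein peptides, that can happen because the molecule has been destroyed, or because it is intact but inhibited, probably by trace calcium bound during storage. The second possibility is why an inactive stock normally deserves a retest with equimolar EDTA, scored against EDTA alone, before anyone disposes of it.

Your LC-MS result settles the matter. There is no parent peptide left for calcium to mask, and a chelator cannot rejoin broken peptide bonds. The new batch also shows that your cells and assay conditions allow killing. Your straightforward interpretation is right, so discard the old tube without a rescue experiment.

Go ahead with the dose-response series using the new batch. Incubate replicate tubes of about 10,000 cells in low-salt pH 4 buffer for four hours at 37°C, and then plate them. At each dose, report percent killing as 100 × (1 − peptide colonies / buffer colonies). Save those values as your fresh reference for this sequence.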